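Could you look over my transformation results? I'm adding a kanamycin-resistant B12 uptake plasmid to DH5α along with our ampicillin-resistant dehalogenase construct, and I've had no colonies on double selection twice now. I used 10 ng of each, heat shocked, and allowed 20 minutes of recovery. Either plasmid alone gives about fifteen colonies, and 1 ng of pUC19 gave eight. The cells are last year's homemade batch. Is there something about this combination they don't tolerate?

Your cells are barely competent, and nothing here suggests that they dislike the combination. Eight colonies from 1 ng of pUC19 is about 8,000 per µg if you plated everything, whereas decent homemade cells give a million to a hundred million. Only a small fraction of transformants take up both plasmids, so with fifteen colonies from each alone, zero doubles is what you'd expect.

Buy or make fresh cells, and check them with 0.1 ng of pUC19. Use about 50 ng of each plasmid in 50 µL of cells, with 30 minutes on ice and 30 to 45 seconds at 42 °C. Recover in SOC for a full hour at 37 °C, since 20 minutes is short for kanamycin resistance to develop. Spin down and plate everything on 50 µg/mL kanamycin plus 100 µg/mL ampicillin or carbenicillin, with single-plasmid controls alongside.

The surest alternative is to go sequentially. Grow one of your uptake plasmid colonies in kanamycin to OD 0.4, make it competent with cold calcium chloride, and transform in the dehalogenase construct that day. Only if good cells give plenty of singles and still no doubles would I look at whether the origins are incompatible, or add 0.5% glucose to curb leaky expression.

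Before repeating, check the dehalogenase's promoter. If it's T7, DH5α can't express it, so keep the plasmids separately there and put the pair into BL21(DE3) or a derivative. If it's trc, stay with DH5α, which can give more active dehalogenase. A high-copy, T7-driven uptake plasmid can still help there, perhaps through background transcription, which you can check by comparing activity with an empty-vector control.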